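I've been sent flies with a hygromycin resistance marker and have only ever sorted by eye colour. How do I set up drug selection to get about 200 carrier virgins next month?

Raise the cross on hygromycin B food so only carriers survive, starting with a dose test now.

- Test carriers and non-carriers at 0, 25, 50, 100 and 200 µg/ml, adding drug below 55°C. Choose the lowest dose killing all non-carriers while sparing carriers. Ask the sender for their dose and the marker's promoter.
- If it is Hsp70, plan to heat shock, since uninduced carriers can die too. Submerge vials three-quarters in 37°C water for 30 minutes on days 1, 3, 5 and 7. Some lines may not need it, so test doses with and without.
- Expand the stock meanwhile. Two weeks before you need virgins, start 20 vials, each with five virgin females and three carrier males, flipping every three days. With heterozygous fathers, only a quarter of eggs give carrier females.
- Skip live yeast, which weakens selection, and include a non-carrier control.
- From day 10 at 25°C, clear adults and collect within eight hours.

PCR a dozen survivors to confirm. If the stock is homozygous, plain food will do.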